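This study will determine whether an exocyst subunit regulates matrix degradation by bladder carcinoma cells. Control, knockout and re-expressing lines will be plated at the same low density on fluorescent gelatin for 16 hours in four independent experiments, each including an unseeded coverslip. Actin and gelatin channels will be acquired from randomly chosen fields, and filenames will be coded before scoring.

Spots inside and outside a filled actin mask will be analysed separately. Secreted, vesicle-borne protease can change distant degradation much more than local degradation, an effect that under-cell scoring would miss and pooling would dilute. We will report the percentage of degrading cells, inside spots per degrading cell, and outside spots divided by cell-free area, checked against the blank. To assess migration footprints, we will track live cells on the same gelatin. More distant spots without higher speed will count against greater travel, but will not alone establish secretion.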